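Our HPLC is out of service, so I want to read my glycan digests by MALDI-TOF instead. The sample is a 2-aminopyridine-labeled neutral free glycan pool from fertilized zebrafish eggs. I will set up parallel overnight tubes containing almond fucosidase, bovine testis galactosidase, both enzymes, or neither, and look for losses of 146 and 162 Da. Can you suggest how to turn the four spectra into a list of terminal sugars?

Changing the detector does not change what the enzymes miss. In this pool, glycans with a presumed Galβ1-4Gal cap can keep both their galactose and their α1-3 fucose through digestion, although nobody has put a number on it. An unchanged mass therefore cannot prove either is missing. Use the untreated spectrum to flag ions with hexoses exceeding the core plus one per antenna. Include a capped, fucosylated standard and check whether that antenna loses residues. Unless it does, or independent structural analysis settles the matter, list the surviving flagged ions as "resistant, unresolved."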